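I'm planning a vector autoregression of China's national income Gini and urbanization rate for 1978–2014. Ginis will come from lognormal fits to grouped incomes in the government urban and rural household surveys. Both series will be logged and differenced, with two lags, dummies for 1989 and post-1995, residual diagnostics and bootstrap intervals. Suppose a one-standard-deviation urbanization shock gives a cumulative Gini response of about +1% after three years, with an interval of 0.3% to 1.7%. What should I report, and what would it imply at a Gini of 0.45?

A vector autoregression in log differences models growth rates, so cumulating the impulse response gives the proportional change in the Gini's level relative to its path without the shock. Your +1% is thus one percent of the Gini itself.

One might wonder about the lognormal fits, which tend to understate top incomes. However, a roughly constant proportional understatement disappears on logging and differencing, and a slow drift goes largely into the intercept and period dummy. To create your result, the fitting error would have to move systematically after urbanization surprises, and nothing here suggests that it does.

Report that a one-standard-deviation shock to urbanization growth is followed by a Gini about 1% higher after three years, with a bootstrap interval of 0.3% to 1.7%. Give the shock's size in original units, the confidence level, the ordering used to identify it, the lags and dummies, the residual diagnostics and the 34 usable observations. Describe it as a predictive relationship in survey-measured inequality, with any causal reading resting on your identifying assumption.

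At a Gini of 0.45, the increase is about 0.0045, taking it to roughly 0.4545. The interval corresponds to increases of about 0.0014 to 0.0077, or a Gini between roughly 0.451 and 0.458. On the 0–100 scale, that is just under half a point, a modest rise that is distinguishable from zero but imprecisely sized.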